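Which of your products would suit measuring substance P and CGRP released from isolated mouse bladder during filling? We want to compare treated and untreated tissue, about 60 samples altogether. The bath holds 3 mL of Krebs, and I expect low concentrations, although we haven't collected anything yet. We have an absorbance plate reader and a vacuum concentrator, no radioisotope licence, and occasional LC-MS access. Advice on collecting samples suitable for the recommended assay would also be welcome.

I don't sell products, but I would use absorbance ELISAs, such as Cayman's substance P kit and Bertin's CGRP kit (confirm mouse reactivity). Budget two plates per peptide for duplicates, plus a pilot. LC-MS is unlikely to be sensitive enough.

1. Reduce the bath to 1 mL if possible, adding 0.1% BSA and 10 µM each of thiorphan and captopril.
2. Collect matched 10 to 15 minute baseline and filling periods, keeping luminal fluid separate. Finish with 1 µM capsaicin as a positive control.
3. Chill immediately in low-binding tubes, acidify and store at -80°C.
4. Extract on C18, vacuum dry and reconstitute in about 250 µL of assay buffer per peptide. Drying Krebs directly concentrates interfering salts.

Pilot three bladders first, checking spike recovery and drug interference. If substance P is undetectable, pool collections or rely on CGRP, which is usually more abundant.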